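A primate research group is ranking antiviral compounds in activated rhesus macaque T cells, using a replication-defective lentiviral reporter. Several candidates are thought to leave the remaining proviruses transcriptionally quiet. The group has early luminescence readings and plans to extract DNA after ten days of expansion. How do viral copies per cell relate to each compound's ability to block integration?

Measure integration around day 3 by Alu-LTR qPCR validated for macaque DNA, and repeat around day 7. Late copies equal early copies times retention, so the late treated/vehicle ratio equals the early ratio times treated retention divided by vehicle retention. If expressing cells are outgrown while silent proviruses persist, that multiplier exceeds one, and a silencing inhibitor looks weak or even stimulatory. Rank compounds on day 3. This selection is inferred from a few human donors, so check in your animals whether day 7 copies divided by day 3 copies rises with dose.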